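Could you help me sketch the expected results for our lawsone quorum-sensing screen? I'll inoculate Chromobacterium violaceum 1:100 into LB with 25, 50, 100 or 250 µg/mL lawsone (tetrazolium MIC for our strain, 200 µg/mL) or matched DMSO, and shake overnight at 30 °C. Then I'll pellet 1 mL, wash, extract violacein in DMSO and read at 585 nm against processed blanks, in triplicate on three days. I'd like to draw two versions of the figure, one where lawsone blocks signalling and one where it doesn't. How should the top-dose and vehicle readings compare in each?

Let's start with what the violacein assay relies on. It works for compounds that leave growth intact, so that each pellet holds about the same number of cells and colour reports pigment per cell. Our top dose is 250 µg/mL against an MIC of 200, so we're at 1.25 times the concentration that prevents detectable growth. A 1:100 inoculum is heavier than a standard MIC inoculum, and shaking may shift the threshold, but we'd need nearly normal growth to rescue the comparison. That is unlikely. Any sparse population that does grow may also never reach quorum.

The method also assumes that the compound adds no colour, and lawsone is a dye. However, it absorbs mainly in the ultraviolet and blue, and we wash the pellet and subtract processed blanks, so its contribution at 585 nm should be small beside the vehicle signal.

Now we draw the two figures. If lawsone blocks signalling, the vehicle bar is at 100% and the 250 µg/mL bar is near zero. If it doesn't, the vehicle bar is still at 100% and the top-dose bar is still near zero, because there are hardly any cells to make pigment. That comparison looks the same in both, so we should label the top dose as growth-inhibitory.

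The figures can differ at 25, 50 and perhaps 100 µg/mL, although half the MIC may already slow growth. We need viable counts from the same cultures, or turbidity near 720 nm, since violacein inflates OD600. In the blocking version, pigment per cell falls with dose while growth stays near vehicle levels. In the other, pigment per cell stays roughly flat until growth is impaired. A fall at unchanged growth would be our screening hit, which we'd then need to distinguish from direct inhibition of pigment synthesis.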